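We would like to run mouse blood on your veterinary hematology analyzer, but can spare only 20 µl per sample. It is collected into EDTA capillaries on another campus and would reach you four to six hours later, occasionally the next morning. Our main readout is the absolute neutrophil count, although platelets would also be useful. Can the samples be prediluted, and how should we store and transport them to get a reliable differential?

Predilution is usually possible, but please send the blood undiluted so that we can dilute it just before the run, as cells keep poorly in diluent. With only 20 µl there will probably be one measurement per sample, and we should first confirm the analyzer's minimum volume and dilution factor.

Fill each capillary completely, expel it promptly into a small capped tube, and flick gently to mix. Avoid standard EDTA tubes, which contain too much anticoagulant for this volume. For delivery within six hours, use an insulated box at room temperature, and note the collection times.

Overnight samples should be kept at 4 °C, away from direct contact with ice packs, and rewarmed before analysis. Their total white count is often usable, but the differential is less reliable. Platelets will be approximate, since mouse platelets clump readily, especially after slow bleeds or chilling. A smear made from 2 µl at collection provides a backup differential and reveals clumps.

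Before the study, send larger samples from three or four spare mice so we can compare neat and diluted blood on arrival and the next morning. If neutrophils are too sparse after dilution, or overnight delays become common, staining for CD45, CD11b and Ly6G and fixing at your end, followed by flow cytometry with counting beads, would serve you better.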